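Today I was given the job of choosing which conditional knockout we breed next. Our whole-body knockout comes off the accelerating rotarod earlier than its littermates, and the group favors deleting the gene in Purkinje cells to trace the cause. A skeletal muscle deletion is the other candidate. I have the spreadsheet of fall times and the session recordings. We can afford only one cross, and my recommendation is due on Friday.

Choosing cerebellum assumes that the knockouts stop keeping pace sooner, but controls might simply cling longer. I will rescore each recording for first full passive rotation, fall time and rotation count. Walking time runs to that rotation, or to the trial's end without one, and the rest is remaining time. Comparing walking alone could lose the phenotype, so I will compare both between genotypes. Shorter walking would support pursuing coordination. A gap mainly afterward, with fewer knockout rotations, points toward grip or motivation, and I would check weight and strength before ordering either cross.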